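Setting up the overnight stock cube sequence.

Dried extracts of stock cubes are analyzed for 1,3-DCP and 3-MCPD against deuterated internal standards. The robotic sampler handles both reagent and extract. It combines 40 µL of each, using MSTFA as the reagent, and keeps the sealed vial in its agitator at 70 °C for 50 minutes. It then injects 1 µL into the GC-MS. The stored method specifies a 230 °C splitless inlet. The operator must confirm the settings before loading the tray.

1. Confirm that the heated incubation is enabled, because it completes silylation before injection.

2. Keep the inlet at 230 °C, since it only has to vaporize finished derivatives. A setting near 100 °C is for reactions inside the liner, where heat probably drives off MSTFA too soon. Evidence for that benefit varies between laboratories, so check it with a temperature scan if you ever adopt co-injection.

3. Run the usual standards, blanks and reporting-limit spikes through the same preparation, so that calibration and checks represent the samples.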